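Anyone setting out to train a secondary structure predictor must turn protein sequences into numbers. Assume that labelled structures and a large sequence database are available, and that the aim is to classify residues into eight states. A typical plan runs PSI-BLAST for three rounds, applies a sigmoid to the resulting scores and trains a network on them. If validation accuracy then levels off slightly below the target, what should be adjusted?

A quick verdict would blame the network and overlook accuracy lost in preparing its inputs. PSI-BLAST produces a new profile, or table of amino acid scores by position, after each round, and the latest is not necessarily the most useful. In the convolutional eight-state predictor SecNet, the third profile alone falls nearly two percentage points short of the first two supplied together. The fourth or fifth alone does worse again, although adding later profiles to the early pair does little or no harm. The sigmoid costs that network about half a point.

Begin, therefore, with raw scores from both early rounds.

1. Request profiles with `-out_ascii_pssm`, adding `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round`. An inclusion E-value of 0.001 is a practical starting value. Do not cut the hits down to the best 15.
2. See that a profile is saved from each round's hits, substituting the last one when a search converges ahead of time.
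3. Place the two log-odds blocks together to obtain 40 values per residue, then add the model's other features. Pass over the percentage columns, which reduce SecNet's accuracy by two to three points.

The ranking of recipes is not the same in every laboratory, so establish it for the data at hand.

4. Extend the search to three rounds for a subset of proteins, retaining all profiles.
5. Cross three inputs (round 1, round 3 and the early pair) with two scalings (raw and sigmoid). Train each combination from a few random seeds.
6. Compare them on a common validation set. Gauge noise by a paired bootstrap, which resamples whole proteins and scores every model on each sample. Use a larger subset if the noise could mask an important gap.
7. Save final evaluation for test proteins sharing under 25% sequence identity with the training and validation sets.

Commit to early rounds or raw scores when their lead exceeds the noise. Stay with the traditional recipe when it leads, and choose the more economical one when neither does.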